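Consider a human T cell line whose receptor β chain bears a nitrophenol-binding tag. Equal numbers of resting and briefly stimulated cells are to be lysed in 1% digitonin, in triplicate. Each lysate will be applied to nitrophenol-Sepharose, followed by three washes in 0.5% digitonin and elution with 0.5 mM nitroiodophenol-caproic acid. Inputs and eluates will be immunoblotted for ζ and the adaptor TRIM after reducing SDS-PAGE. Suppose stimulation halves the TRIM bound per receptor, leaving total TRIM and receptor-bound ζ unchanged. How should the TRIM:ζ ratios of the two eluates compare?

Let's write down what each band measures. We capture the receptor through β, digitonin keeps its subunits together, and free hapten releases it. Since ζ per receptor is unchanged, eluted ζ reports how much receptor we recovered. If stimulation reduces recovery, both receptor-bound signals fall together and that factor cancels in the ratio.

Now suppose some TRIM sticks directly to the resin. That background would add to the numerator, so it would not cancel even if it were identical in both samples. If we call the specific resting signal 1 and the background b, our comparison becomes (0.5 + b)/(1 + b). A background of 10% gives 0.55, and it would have to equal the whole specific resting signal to give 0.75. To contribute, though, that TRIM must survive three detergent washes and then come off with just 0.5 mM hapten. This elution favours the tag's binding site and should leave most nonspecifically adsorbed protein behind, so a background that large is unlikely.

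What else differs between the samples? Stimulation phosphorylates ζ, and some can move from about 16 kDa to 21 to 23 kDa. Counting only the lowest band would shrink the stimulated denominator, but we would have to miss half of all ζ to erase the effect. The shifted fraction is usually much smaller, and we can include it when quantifying total ζ.

We should therefore expect the stimulated eluate's TRIM:ζ ratio to be about half that of the resting eluate. With equal receptor recovery, the ζ signals will match and the TRIM signal will halve, while input TRIM stays the same, consistent with reduced association with the receptor.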